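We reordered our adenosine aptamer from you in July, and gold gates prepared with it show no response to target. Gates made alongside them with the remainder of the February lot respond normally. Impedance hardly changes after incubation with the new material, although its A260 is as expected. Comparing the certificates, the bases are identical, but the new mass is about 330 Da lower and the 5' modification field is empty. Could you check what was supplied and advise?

The certificates indicate that the July lot lacks its 5' thiol modifier. A C6 disulfide linker adds about 328 Da, matching your difference. Unmodified DNA gives a normal A260 but cannot form a thiol-anchored layer, which explains both results. Your February control shows that your procedure is working.

1. Please send us both certificates and order numbers so we can check the order against the synthesis record. The empty field alone does not show whether the modification was lost during ordering or processing. If the error was ours, we should replace it at no charge.
2. The oligo needs resynthesising with the same 5' modifier as in February, with HPLC purification and mass confirmation. Check that the modifier and February's expected mass appear on the order confirmation.
3. Set the July material aside for solution binding experiments. Neither TCEP nor longer incubation will rescue it.
4. When the replacement arrives, reduce it as usual, typically with a hundredfold excess of TCEP for an hour. Compare impedance and adenosine response with a February gate before preparing a full batch, using fresh or thoroughly recleaned gold.

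Until then, keep the remaining February stock in frozen aliquots, reserving one for that comparison. Please also check any saved reorder entry, as it could repeat the omission. We are sorry for the time this has cost you.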